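Anyone ranking enzymes that soften leaves would assume that one buffer makes a fair contest. My reading on pectate lyases says otherwise. Their preferred pH varies so widely that a strong enzyme can seem inert. Each should get its own best buffer, with a buffer-only patch beside it. I take from this that equal conditions needn't give equal opportunity.

Now for my own job.

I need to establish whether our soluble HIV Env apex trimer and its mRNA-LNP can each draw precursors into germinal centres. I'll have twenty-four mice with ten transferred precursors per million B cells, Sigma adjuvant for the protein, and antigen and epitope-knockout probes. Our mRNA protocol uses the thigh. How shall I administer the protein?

My instinct is to match the groups, but that would make one material work under conditions picked for another, and any mismatch would look like weakness. For enzymes read formats, and for pH read route. An empty protein group would have me writing off a functional trimer.

The enzymes can't tell me which route is right. It is simply known that this formulation barely primes rare precursors intramuscularly, while the same dose works intraperitoneally. Perhaps the trimer loses its shape in muscle, but that's untested.

So I'll mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject it intraperitoneally a day after transfer. A second group gets 10 μg of mRNA in the thigh, and a third gets intramuscular protein as a route control. On day 13, I'll take spleens from the first and inguinal nodes from the others, checking donor cells with both probes.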